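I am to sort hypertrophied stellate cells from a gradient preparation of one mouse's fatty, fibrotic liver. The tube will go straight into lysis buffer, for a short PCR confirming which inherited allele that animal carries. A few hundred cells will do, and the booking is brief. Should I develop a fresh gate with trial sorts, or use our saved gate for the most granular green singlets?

The saved gate takes the extreme of an indirect signal, which can favour spoiled cells over sound ones. Indeed, the highest-scattering green stellate cells mostly emerge opaque and without discrete droplets, probably damaged. Anyone needing intact droplets should cap side scatter and take the medium band.

For that to mislead me, though, my answer would have to depend on the cells' condition. An inherited allele is the same in an opaque cell as in an intact one, and a short PCR tolerates imperfect DNA. I may well collect mostly opaque cells, and they will give the same genotype.

Trial sorts would buy me nothing. I'll load the saved gate, collect a few hundred cells into lysis buffer, and run the PCR with its usual controls.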